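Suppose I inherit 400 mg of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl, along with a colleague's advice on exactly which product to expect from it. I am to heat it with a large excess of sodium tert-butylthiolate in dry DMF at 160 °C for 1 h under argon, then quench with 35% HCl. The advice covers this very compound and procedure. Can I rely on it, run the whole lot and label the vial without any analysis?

The advice is to expect 2,8-bis(corannulyl)dibenzothiophene, and it is correct. Under these conditions this substrate sheds one sulfur and closes a ring, in a yield of around 60%. Ordinary demethylation logic would have me write down the dithiol, or the disulfide after contact with air, and either would misname the main product. The mechanism remains unresolved, but I don't need one to plan around the outcome.

So I can rely on the prediction, but I can't label a vial from it. A 60% yield leaves room for other material, and I need to know which fraction I've collected. The check is small enough to do before I spend the stock.

I'll put 20 mg through the procedure and submit a quenched sample for high-resolution MALDI. This is the step that counts, because it tells me how many sulfurs remain. The dibenzothiophene falls 62.019 below the starting mass, whereas the disulfide falls 30.047 below it and the dithiol 28.031.

Then I'll isolate the product and record its proton spectrum in CDCl₃, since a fragment formed in the mass spectrometer could mislead me. I expect the bay protons, ortho to the biaryl bond, to be furthest downfield, at δ 8–9, with no coupling as large as 2 Hz. That supports the mass assignment without excluding the other two compounds by itself. Symmetry and loss of the SMe singlet are common to all three, and absent SH signals fit both cyclic products.

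Should the evidence conflict, I can make a reference from dibenzothiophene by 2,8-bromination, Miyaura borylation and Suzuki coupling to install the corannulyl groups.

Once mass and NMR agree, I'll label the vial as the dibenzothiophene and run the remaining 380 mg to make that compound.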